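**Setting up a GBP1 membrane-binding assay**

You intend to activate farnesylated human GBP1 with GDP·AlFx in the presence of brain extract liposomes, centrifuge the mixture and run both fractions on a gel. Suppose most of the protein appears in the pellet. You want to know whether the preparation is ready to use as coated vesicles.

**Problem:** The gel cannot settle this, because activated GBP1 also sediments as free polymers. These are the main product beside Folch fraction I, whereas brain polar lipid (BPL) becomes coated. Labs have had differing results with these extracts, so inspect your own preparation.

**Action:** Make BPL your starting lipid. Run it alongside a liposome-free reaction and any other extract you hope to use. Combine 10 µM protein with 0.5 mg/ml of 100 nm liposomes in buffer containing magnesium. Activate for 10–15 minutes at room temperature with 200 µM GDP, 300 µM AlCl3 and 10 mM NaF. View tenfold dilutions by negative-stain electron microscopy. Coats form a border about 30 nm deep around vesicles, while polymers appear as single or stacked discs about 60 nm wide.

| Appearance | Next step |
|---|---|
| All vesicles are bare, and the control lacks polymers. | Check farnesylation and activation. |
| All vesicles are bare, but the control has polymers. | Try fresh lipids. |
| Only BPL has coats. | Use BPL, or add 25% cholesterol to your extract and image again. |
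| Your chosen extract has coats. | Continue with it. |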